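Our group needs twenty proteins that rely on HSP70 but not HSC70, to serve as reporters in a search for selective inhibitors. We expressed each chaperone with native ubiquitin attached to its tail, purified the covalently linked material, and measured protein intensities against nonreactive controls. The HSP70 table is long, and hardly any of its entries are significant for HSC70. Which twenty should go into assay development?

Start from what produces an intensity. Suppose a partner is trapped at rate c and its conjugate is removed with rate constant k. At steady state, the amount present is c/k. With background b, enrichment over the control is roughly E = 1 + c/(kb).

Choosing reporters requires comparing c, but E also depends on k. If one bait's conjugates disappear quickly, E approaches 1 for all its partners, and shared clients look exclusive to the other bait.

Lysine 48 of the fused ubiquitin can seed proteasome-targeting chains, which would raise k. This explanation remains unproven, but wild-type ubiquitin can empty an HSC70 list while leaving HSP70's intact. It follows that you should remove that lysine before ranking anything.

Rebuild both baits with K48R. For each, collect about twelve active isolations and twelve ΔGG controls lacking the terminal glycines. Normalize to bait, calculate E as mean active intensity divided by mean control intensity, and apply a permutation test at a 5% false discovery rate. Once HSC70 recovers known partners such as HOP, choose reporters from the differences that recur.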